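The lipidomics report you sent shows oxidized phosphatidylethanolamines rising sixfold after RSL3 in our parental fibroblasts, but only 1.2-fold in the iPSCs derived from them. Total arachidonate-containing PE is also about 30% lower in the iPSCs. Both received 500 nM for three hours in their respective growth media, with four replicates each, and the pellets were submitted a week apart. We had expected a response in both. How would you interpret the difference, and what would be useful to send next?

The fibroblasts responded as expected, but we would suspect the media before concluding that the iPSCs are intrinsically resistant. Depending on the formulation, iPSC media contain 2-mercaptoethanol, glutathione, selenium or vitamin E, which can blunt the response to RSL3. Mercaptoethanol is easy to overlook because RSL3 acts downstream of cysteine supply, but it can protect even with antioxidant-free supplements. This does not hold in every system, so check it in your cells. Dense colonies are also better protected than spread fibroblasts, so cell type is currently confounded with culture conditions.

The 30% lower arachidonate PE could contribute, but plenty of substrate remains, and the decrease may itself reflect serum-free culture. Differences in ACSL4, GPX4 or FSP1, or simply different timing, are the next candidates. The week between submissions matters less for the fold changes, provided each set included its own vehicle controls, but it makes that 30% comparison provisional. It is also worth comparing vehicle values, since high baseline oxidation in the iPSCs would compress their fold change.

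Before sending more, run C11-BODIPY on both cell types in their own media and in one shared medium without mercaptoethanol, such as plain DMEM/F12, applied after a wash just for the treatment. Include fibroblasts in iPSC medium, since losing their response there would directly implicate it. If that medium contains mercaptoethanol, also test the shared medium with the same concentration added back. Give each medium its own drug dilutions and vehicle control. Use subconfluent cultures at least a day off ROCK inhibitor, and test 0.1, 0.5 and 2 µM RSL3 from one stock at three and six hours, with viability alongside.

Then send both cell types in the mercaptoethanol-free shared medium with vehicle, RSL3, and RSL3 plus 1 µM ferrostatin-1, using four independent cultures each, for 24 pellets. Choose a time before substantial death, match the cell numbers to your previous submission, and collect floating cells too, as they may carry much of the signal. Wash in cold PBS with 100 µM DTPA, snap-freeze, store at −80°C, and ship together on dry ice with both media recipes so we can extract everything in one batch.

If the iPSCs still respond weakly, an intrinsic difference becomes likely. Keep spare pellets to blot for those three proteins, and test whether overnight loading with 10 µM arachidonate restores the response.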